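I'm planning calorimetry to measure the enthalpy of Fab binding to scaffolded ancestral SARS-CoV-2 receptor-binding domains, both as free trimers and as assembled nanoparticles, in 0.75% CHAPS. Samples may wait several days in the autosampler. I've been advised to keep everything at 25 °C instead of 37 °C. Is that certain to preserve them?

For the nanoparticles, yes. They retain binding and size for four weeks at 22–27 °C or refrigerated. For free trimers, 25 °C is worth trying but hasn't been demonstrated.

Avoid 37 °C, where at least one such trimer melts in your buffer despite its published 49 °C. Folding heat could contaminate your enthalpy.

CHAPS may or may not be responsible, and detergent findings differ across laboratories, so scan your batch's melting with and without it. Queue the particles at 25 °C, and titrate freshly thawed trimers below their measured onset in CHAPS.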